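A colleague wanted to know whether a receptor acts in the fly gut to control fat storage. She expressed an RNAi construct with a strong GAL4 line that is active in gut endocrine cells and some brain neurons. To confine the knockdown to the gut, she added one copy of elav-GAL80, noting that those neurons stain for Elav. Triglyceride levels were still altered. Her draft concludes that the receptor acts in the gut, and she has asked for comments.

Treating every Elav-positive cell as switched off is customary, but it assumes that each makes enough GAL80 to bind its GAL4. A promoter can label a cell through GAL4 amplification and still supply too little repressor. Native protein also misleads: in clock neurons, single-copy Cry-GAL80 stops DvPdf-GAL4 in the fifth s-LNv and CRY-positive LNd, but leaves it working in the CRY-containing PDF-positive s-LNvs. Each pairing needs its own check.

She should first rank the neuronal groups by driver strength, treating the strongest as possible escapers. She should then image a GFP reporter with the same driver, GAL80 insertion and copy number, alongside siblings without GAL80. An Elav co-stain will identify neurons independently. She should inspect fibres as well as cell bodies, and confirm that gut expression remains.

If neurons persist, she can try two GAL80 copies or a GAL80 specific to those cells, then repeat the imaging and the assay. Until then, the surviving fat phenotype could come from either gut cells or escaping neurons, and the draft should say so.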